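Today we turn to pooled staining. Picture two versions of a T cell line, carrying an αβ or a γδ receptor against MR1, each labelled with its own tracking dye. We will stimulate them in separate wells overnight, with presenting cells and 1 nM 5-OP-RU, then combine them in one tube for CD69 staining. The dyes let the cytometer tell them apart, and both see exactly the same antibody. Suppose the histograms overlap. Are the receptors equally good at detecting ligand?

You cannot tell from that overlap. Pooling removes differences in staining, but the trouble arises in the culture, before any antibody goes in. In a transduced T cell line, MR1-reactive receptors with about a tenfold difference in early sensitivity can reach the same CD69 level by 20 hours. The very dose that gives this match separates them at 4 hours. Your shared tube would simply measure the match very precisely.

So keep the dyes, and above all change the harvest time. Give each line a 5-OP-RU series from 0.0001 to 1 nM, in triplicate, and stop at about 4 hours. Stimulate both lines on plate-bound anti-CD3 for those same 4 hours. That bypasses ligand recognition, so similar responses tell you that neither has a general signalling defect.

Now pool the two lines dose by dose, stain, exclude dead cells and presenting cells, and separate the lines by dye. Draw a horizontal line through the rising part of both CD69 curves, and report the ratio of the two doses where it crosses them.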